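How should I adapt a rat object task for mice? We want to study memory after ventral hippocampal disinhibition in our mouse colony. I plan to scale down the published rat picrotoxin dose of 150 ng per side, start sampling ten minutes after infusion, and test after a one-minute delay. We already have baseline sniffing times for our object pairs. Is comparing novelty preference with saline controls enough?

Novelty preference can fall without forgetting when an animal samples poorly or is having seizure activity. In rats, your starting dose can cause wet dog shakes in most animals, occasional convulsions and reduced sampling, even without stressors. Dropping to 100 ng does not reliably solve this. Rat findings vary between laboratories and may not transfer to mice, so check in a small pilot.

Watch continuously after infusion, especially during minutes 5–30, for shakes, facial twitches, wild running, clonus and loss of posture. Reduce the dose if any occur. You would need electrophysiology to exclude nonconvulsive seizures.

For the main experiment, decide beforehand to exclude convulsing mice and those exploring for under 5 seconds in either phase, but report every animal's signs. Compare sampling and locomotion between treatments before comparing (novel − familiar)/(novel + familiar). If lower scores come with signs or less sampling, call the result impaired novelty preference and state those explanations.

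Include counterbalanced muscimol sessions too. Silencing the dorsal hippocampus can impair rats at one minute, so your short delay may still require it.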